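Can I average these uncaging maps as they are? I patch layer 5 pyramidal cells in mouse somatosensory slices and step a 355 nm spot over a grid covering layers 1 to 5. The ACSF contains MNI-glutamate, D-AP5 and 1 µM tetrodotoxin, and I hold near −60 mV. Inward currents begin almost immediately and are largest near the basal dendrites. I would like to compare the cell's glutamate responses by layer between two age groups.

Yes, the ordinary analysis suits this experiment. Uncaging maps become misleading when the signal depends on other neurons firing. In that setting, the flash also triggers parvalbumin interneurons, which can suppress presynaptic spikes and hide input unevenly across layers. Silencing them briefly with halorhodopsin is then worthwhile.

Your bath contains tetrodotoxin, however, so neither interneurons nor excitatory cells are firing. The currents come from glutamate acting on receptors of the cell you patched, which fits their immediate onset. There are no presynaptic spikes to rescue, and an opsin would add nothing.

Subtract the pre-flash baseline, measure peak current or charge in a fixed window, and average repeats at each site. Keep the earliest part of the response, because that is your signal. Align maps to the soma and layer boundaries, average by layer within each cell, and compare ages while accounting for cells from the same mouse. Match laser power, cage concentration, cell depth and series resistance between groups. Describe the result as glutamate responsiveness measured at the soma, since dendritic filtering attenuates distant currents.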